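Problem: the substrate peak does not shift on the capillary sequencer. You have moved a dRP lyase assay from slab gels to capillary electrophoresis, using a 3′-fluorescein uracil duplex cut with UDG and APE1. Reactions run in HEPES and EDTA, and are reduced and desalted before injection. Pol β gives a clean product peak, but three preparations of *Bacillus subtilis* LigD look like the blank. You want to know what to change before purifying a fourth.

The likely cause is the one-nucleotide gap that UDG and APE1 leave beside the dRP. Pol β tolerates it, whereas this LigD releases dRP detectably only once it is filled. Cleavage needs no metal, but filling needs both metal and nucleotide, whichever instrument reads the result.

1. Remove excess EDTA and add about 0.6 mM MnCl₂.
2. Prepare tubes with no nucleotide, 10 µM templated dNTP and 10 µM templated NTP. Avoid free ddNTP, which is inserted poorly.
3. Begin with 60 nM LigD for 30 minutes at 30°C, then titrate, because these conditions suit 0.5–1 nM radiolabelled DNA.
4. Reduce on ice with 100 mM fresh NaBH₄ before desalting.
5. Sum the 5′-phosphate, adenylated and ligated peak areas, and divide by that sum plus remaining dRP. Correct for uncut DNA and spontaneous loss with matched blanks.

The evidence for this requirement is limited to endpoint gels, so check it with a gapless nick whose downstream strand carries an extra, unpaired, 5′-phosphorylated deoxyuridine. After UDG treatment, active LigD should release that dRP without nucleotide.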